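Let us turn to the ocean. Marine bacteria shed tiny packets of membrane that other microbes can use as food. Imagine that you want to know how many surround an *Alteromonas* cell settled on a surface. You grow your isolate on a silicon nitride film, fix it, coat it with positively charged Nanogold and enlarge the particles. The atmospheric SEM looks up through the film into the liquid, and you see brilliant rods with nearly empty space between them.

Is that space really empty? You cannot tell yet. Vesicles share the outer membrane's negative charge, so gold sounds like a sensible label. Yet they remain hard to see, and our best explanation is that a coating on something so tiny amounts to very little metal.

So after the gold, you put metal into the membrane itself. Remember the order: osmium, bridge, osmium, uranium, lead. Begin with twenty minutes of 2% osmium tetroxide and 1.5% potassium ferricyanide in calcium-containing cacodylate buffer. Osmium binds lipid. The bridge is filtered 1% thiocarbohydrazide, also for twenty minutes, and it captures a second helping of 2% osmium tetroxide, given in water for half an hour. Then come 2% uranyl acetate overnight at four degrees and two minutes of 0.4% lead citrate. Wash with water after every reagent, and handle these poisons in the hood.

Now you can count whatever lies within two or three micrometers of the film. We do not know what fraction still escapes detection, so with a new organism, first try purified vesicles with and without the counterstain.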